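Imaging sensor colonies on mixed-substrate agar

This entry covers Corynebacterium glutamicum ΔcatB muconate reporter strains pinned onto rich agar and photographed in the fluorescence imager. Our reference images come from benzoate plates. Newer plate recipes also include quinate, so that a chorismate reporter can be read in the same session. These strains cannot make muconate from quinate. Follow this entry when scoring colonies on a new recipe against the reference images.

1. Pour unsupplemented, benzoate, quinate and combined plates from one agar batch. The combined plate is essential because quinate, though inactive alone on the muconate sensor, can amplify its benzoate response. Old references could make ordinary colonies look exceptional.
2. Use unsaturating benzoate and record colony size, since saturation hides enhancement and biomass affects brightness.
3. Pin independent cultures onto every plate and image at equal age and exposure. Check resuspended cells by cytometry if growth differs.
4. Calculate E = (combined − quinate)/(benzoate − unsupplemented) from mean intensities. Reuse the references only if E is close to 1, with tight replicates.
5. Test lower quinate doses without assuming that dilution solves the problem, because 0.1 mM can suffice.
6. Repeat with a muconate-only reporter strain to exclude the second sensor, then with ΔqsuB. Losing QsuB stops quinate feeding protocatechuate and should eliminate the boost.
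7. Recalibrate both reporters after deletion, because the chorismate response rises.
8. Confirm production claims by LC-MS. The interaction is known only from fluorescence, and its size on agar must be measured here.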